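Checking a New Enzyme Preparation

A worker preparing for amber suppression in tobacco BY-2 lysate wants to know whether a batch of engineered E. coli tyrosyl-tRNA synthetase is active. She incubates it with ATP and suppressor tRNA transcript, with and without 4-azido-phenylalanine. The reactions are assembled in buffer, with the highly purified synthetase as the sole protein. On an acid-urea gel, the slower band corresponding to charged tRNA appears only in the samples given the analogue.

The customary test compares samples with and without the amino acid, and its weakness is that it cannot identify the charging enzyme. That matters in BY-2 lysate, where host synthetases apparently load this azide onto the suppressor tRNA. There, activity must appear as an increase over a reaction missing only the added synthetase.

These tubes, however, contain a single protein, so no host enzyme is available to do the charging. Read the gel in the ordinary way. The analogue-dependent shift shows that the batch is active, and the worker can proceed.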